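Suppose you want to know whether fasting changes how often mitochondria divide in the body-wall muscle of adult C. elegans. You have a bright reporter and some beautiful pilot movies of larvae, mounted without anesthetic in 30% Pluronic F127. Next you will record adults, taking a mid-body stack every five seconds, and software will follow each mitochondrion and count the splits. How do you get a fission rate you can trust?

First, flatten the adults, or broken tracks will masquerade as fission. In gel alone, they travel about 120 µm between your stacks. A gentle squeeze with 40 µm spacers still leaves roughly 24 µm. Mix 30 µm polystyrene beads into the cold gel and press the coverslip down onto them. Adults 60–80 µm wide end up half as thick or slightly less, and friction against the glass brings movement down to 1–2 µm. They tolerate ten minutes well. Results vary between labs, so track a landmark in several animals before counting anything.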